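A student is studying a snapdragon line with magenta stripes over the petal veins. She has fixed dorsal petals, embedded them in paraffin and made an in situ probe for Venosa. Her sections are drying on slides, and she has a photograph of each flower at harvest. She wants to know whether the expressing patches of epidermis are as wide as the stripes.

**Most people would first match stained sections to the harvest photographs. Why does that fall short?**
A curved petal maps poorly onto a thin, shrunken slice.

**Where might she find a better reference?**
It may be on her slides. Snapdragon pigment can survive embedding, disappearing only during dewaxing and later processing.

**What should she do?**
Before dewaxing, she should check for stripes under brightfield and photograph every section. After hybridization, she should rephotograph the same fields, align them by cell outlines and compare widths. If no colour shows, the harvest photographs remain her fallback.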